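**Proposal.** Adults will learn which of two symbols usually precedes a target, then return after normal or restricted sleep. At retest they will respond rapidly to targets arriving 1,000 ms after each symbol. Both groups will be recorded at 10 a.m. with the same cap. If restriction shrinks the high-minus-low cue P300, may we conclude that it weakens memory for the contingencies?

**Review.** Time of day is the obvious objection, but the shared recording hour answers it.

My concern is that the outcome may demand something besides memory. Whenever a test has an unstated prerequisite, failing the prerequisite looks like lacking the trait. Cohesive bacteria can test negative in a settling tube, since they must also collide and form clumps big enough to sink.

Here the prerequisite is probably bothering to prepare. Tired participants may remember the symbols yet exploit them less often, which you would report as forgetting.

Even among people who know the contingencies, P300 enhancement can depend on whether the cue is used on that trial. The literature is divided, so please test this in both groups. Hold speed constant by pairing high- and low-probability trials within participants at 5, 10 and 15 ms tolerances. Hold the cue constant by contrasting the fastest and slowest high-probability thirds. Losing the effect in the former while reproducing it in the latter would indicate cue use. Add an untimed forced-choice test to carry the memory claim.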